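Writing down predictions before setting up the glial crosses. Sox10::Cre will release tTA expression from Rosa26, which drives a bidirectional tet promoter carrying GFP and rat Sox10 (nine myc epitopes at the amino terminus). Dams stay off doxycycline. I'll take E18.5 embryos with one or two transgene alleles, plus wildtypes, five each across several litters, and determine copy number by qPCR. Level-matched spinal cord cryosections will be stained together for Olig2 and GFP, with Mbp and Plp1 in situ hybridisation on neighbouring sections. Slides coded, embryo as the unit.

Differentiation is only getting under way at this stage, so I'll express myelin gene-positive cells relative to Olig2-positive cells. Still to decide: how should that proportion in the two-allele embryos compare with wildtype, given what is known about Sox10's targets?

Let's follow the switch first. Cre releases tTA in Sox10-expressing cells, and tTA is active without doxycycline, so oligodendrocyte precursors should carry extra Sox10 well before E18.5. Sox10 directly activates myelin genes, including Mbp and Plp1, and induces Myrf, with which it then cooperates. Few wildtype cells have differentiated at this stage, so we have plenty of room to see an increase.

Could nine myc epitopes spoil that? The tag is sizeable, but it sits at the amino terminus, leaving the dimerisation region, HMG box and carboxy-terminal activation domain intact. To erase the effect, it would have to leave the protein nearly inactive, and to reverse it, the protein would have to obstruct endogenous Sox10. Neither is likely with this placement. A modest loss of activity would only reduce the increase.

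We should also ask whether precursors can respond yet, since Sox5, Sox6, Hes5 and Id proteins restrain differentiation. Those brakes should keep many cells immature, but they work partly by competing with or sequestering Sox10 and its partners. They are also already lifting at E18.5, so extra Sox10 should tip more cells over the threshold.

We therefore predict a higher proportion of Mbp-positive and Plp1-positive cells relative to Olig2-positive cells in two-allele embryos than in wildtypes, reflecting premature differentiation in part of the lineage. One-allele embryos should be intermediate or close to wildtype. We can't derive the fold change, but recording the raw counts alongside the ratio will show whether it comes from more myelin gene-positive cells.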